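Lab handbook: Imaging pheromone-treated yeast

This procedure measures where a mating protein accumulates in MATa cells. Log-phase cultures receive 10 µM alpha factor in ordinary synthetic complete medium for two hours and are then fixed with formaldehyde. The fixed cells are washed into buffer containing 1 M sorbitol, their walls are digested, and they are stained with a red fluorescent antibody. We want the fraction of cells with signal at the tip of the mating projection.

1. Keep the sorbitol buffer. Sorbitol causes trouble when living cells receive it with pheromone, because about a third can die and may glow red. That situation calls for KCl and a viability stain. Here, the cells are already fixed when they meet sorbitol, so it cannot change their survival or response.
2. Include untreated and no-primary-antibody samples as usual, because they establish the baseline and background.
3. Image all slides with identical settings so that they are comparable, and divide tip-stained cells by all cells scored.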